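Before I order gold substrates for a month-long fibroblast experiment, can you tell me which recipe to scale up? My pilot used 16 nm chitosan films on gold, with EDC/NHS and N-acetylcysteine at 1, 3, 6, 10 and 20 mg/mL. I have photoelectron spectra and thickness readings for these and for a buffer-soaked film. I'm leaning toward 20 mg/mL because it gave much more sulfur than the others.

Scale up only a recipe that leaves the chitosan intact. Surplus thiol seems to lift these films by attaching to gold, so your sulfur jump may mean the cells would meet little coating. Eliminate samples thinner than the buffer-soaked film with a raised Au 4f signal, even if they lack gold-bound sulfur at 162 eV, which turns up later. Eliminate any with that peak too. Among those left, take the lowest concentration where total sulfur times its 164 eV fraction stops increasing, and confirm that film and thiol withstand your culture conditions.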